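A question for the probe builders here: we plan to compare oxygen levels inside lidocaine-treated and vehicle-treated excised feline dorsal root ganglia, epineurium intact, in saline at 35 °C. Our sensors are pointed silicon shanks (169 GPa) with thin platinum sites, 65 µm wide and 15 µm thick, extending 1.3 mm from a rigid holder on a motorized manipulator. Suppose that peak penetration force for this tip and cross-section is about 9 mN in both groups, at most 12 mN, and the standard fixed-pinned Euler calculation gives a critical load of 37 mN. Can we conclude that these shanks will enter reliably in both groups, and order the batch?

We can first reproduce the calculation. Bending through the 15 µm thickness gives a second moment of about 1.8 × 10⁻²⁰ m⁴ and a fixed-pinned load of 37 mN, roughly three times our worst penetration force. Direct compression is only about 12 MPa, harmless to silicon, and thin platinum changes little. Since the forces are the same in both groups, lidocaine adds no separate loading problem.

Now we need the ends to behave as calculated. The rigid holder gives us the fixed base. A pinned tip, however, must be held against sideways movement, which is plausible when a point catches in a large, supported tissue such as brain within the skull. We are pressing on a small, rounded, excised ganglion with a tough, wet sheath, and the peak load comes before puncture. The tip may skate, or it may catch while the ganglion rolls or shears beneath it.

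If the tip is free to translate, our effective length factor rises from 0.7 to 2, and the critical load falls about eightfold to 4.5 mN. That is half the typical penetration force. Real contact will lie somewhere between these limits. To carry 12 mN, we need lateral stiffness on the order of load divided by length, approaching 10 N/m, from the tissue and its mounting together. A deep dimple in a well-anchored ganglion might supply that, but an axial force value does not tell us whether it does. The motorized drive cannot help, since it only guides the base.

Buckling before entry therefore remains a real risk in both groups, and we should hold the batch order. We should first drive a few shanks of this geometry into firmly anchored, sheath-intact ganglia in the actual bath, watching from the side, and order only if they enter consistently without skating or bowing.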